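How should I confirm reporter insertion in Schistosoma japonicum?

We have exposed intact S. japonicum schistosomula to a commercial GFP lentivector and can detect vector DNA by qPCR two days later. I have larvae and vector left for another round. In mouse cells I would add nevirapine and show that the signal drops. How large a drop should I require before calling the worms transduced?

Best answer: Don't require a drop. In intact S. mansoni schistosomula, antiretrovirals can leave the provirus signal undiminished even when sequencing supports integration. That includes nevirapine, which needs no metabolic activation. The evidence comes from one laboratory, so test sensitivity directly in your species, checking the same stocks in mammalian cells.

Spend most of your larvae comparing active, DNase-treated vector with an equal dose heated at 65°C for two hours. At 24–48 hours, early and late vector cDNA should be near background in the heated group.

Next, preamplify between the vector and host retrotransposons with two independent anchor sets, and run vector qPCR. Divide preamplified copies by copies in equally diluted, unamplified DNA. Active vector should score clearly higher.

Finally, sequence junctions, since heating cannot exclude DNA carried by intact particles. Require the vector end plus at least 30 uniquely mapped host bases at mapping quality 30. Deduplicate, merge sites within 250 bases, and separately count those where the long terminal repeat's final CA meets host DNA. A heat-sensitive signal with authentic junctions supports transduction whatever nevirapine does.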